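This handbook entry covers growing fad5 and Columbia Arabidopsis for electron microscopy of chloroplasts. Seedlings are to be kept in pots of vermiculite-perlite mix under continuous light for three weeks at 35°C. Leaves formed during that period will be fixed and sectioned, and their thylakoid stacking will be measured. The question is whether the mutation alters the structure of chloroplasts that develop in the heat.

1. Provide at least 80% relative humidity. The evidence is informal, but sustained growth above about 32°C needs roughly this much, so failure in ordinary air doesn't establish a heat limit.
2. If humidifying is expensive, first compare ordinary conditions, sub-irrigation and humid air for three weeks at 35°C, because better watering might suffice.
3. Count new leaves, since 35°C lies between the anecdotal ceilings for long-term culture (about 34°C) and leaf growth (about 36°C).
4. Use the cheapest condition that produces leaves well. If none does, lower the temperature.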